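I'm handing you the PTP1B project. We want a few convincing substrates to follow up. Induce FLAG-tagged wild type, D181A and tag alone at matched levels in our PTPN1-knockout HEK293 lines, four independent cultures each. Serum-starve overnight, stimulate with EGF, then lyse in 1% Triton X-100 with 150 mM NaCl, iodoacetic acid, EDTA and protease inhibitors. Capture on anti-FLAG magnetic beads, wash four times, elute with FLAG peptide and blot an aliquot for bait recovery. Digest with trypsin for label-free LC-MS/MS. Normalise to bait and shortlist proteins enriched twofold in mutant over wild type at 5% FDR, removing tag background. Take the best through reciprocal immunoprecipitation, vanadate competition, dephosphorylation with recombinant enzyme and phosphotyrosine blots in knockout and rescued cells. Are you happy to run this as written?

Iodoacetic acid deserves the closest look, because it alkylates the catalytic cysteine that D181A needs for trapping. That would undermine an experiment in which the trap first met its substrates in a treated lysate. Here, however, the mutant is expressed in living cells, so complexes form before lysis and bound substrate shields the active site. The reagent mainly inactivates unoccupied PTP1B and other tyrosine phosphatases, preserving phosphotyrosine and limiting new binding after compartments mix. Complexes that dissociate may be lost, but favouring stable ones suits a search for a few convincing substrates.

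Leaving vanadate out of the lysis buffer is appropriate, since it would compete for the active site. EDTA can complex vanadate, and residual alkylator would inhibit recombinant enzyme, but competition and dephosphorylation are separate assays with no requirement to use this buffer. During lysis, EDTA usefully suppresses kinase activity. Triton should solubilise the ER-anchored bait, and peptide elution limits antibody contamination.

The comparison could be distorted by unequal bait recovery or competition from endogenous enzyme, but matched induction, bait normalisation and the knockout background address these concerns. Tag-only cells identify bead and antibody binders. D181A cells may accumulate more phosphotyrosine than wild-type cells, and trapped EGFR may bring along adaptors that are not substrates. Enrichment alone therefore cannot establish direct recognition, but it is being used only to make a shortlist. Passengers could also survive reciprocal immunoprecipitation and show vanadate sensitivity, yet they are much less likely both to be dephosphorylated by recombinant enzyme and to show increased phosphorylation in knockout cells that reverses on rescue. Substrates binding both baits equally may be missed, which is acceptable because completeness is not the goal.

The remaining risk is chiefly the loss of weak or transient substrates, while the validation sequence gives good protection against false assignments. With reasonably high confidence, the experiment should be run as written.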